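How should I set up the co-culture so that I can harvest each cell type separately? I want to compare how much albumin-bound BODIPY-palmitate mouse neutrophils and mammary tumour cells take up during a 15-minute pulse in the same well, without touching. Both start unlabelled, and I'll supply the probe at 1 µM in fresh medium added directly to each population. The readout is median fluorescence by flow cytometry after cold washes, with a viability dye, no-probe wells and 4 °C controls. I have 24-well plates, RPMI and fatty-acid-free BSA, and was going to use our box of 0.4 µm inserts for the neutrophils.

An insert divides the well into two compartments, and over 15 minutes you cannot count on them behaving as one pool of medium. Albumin-bound palmitate would cross the membrane slowly, so dosing only one side would make the other population look poor at uptake. You are adding fresh 1 µM probe directly to each, though, so neither depends on that crossing. The same labelling mix on both sides also gives them the same ratio of probe to albumin, which sets the free fatty acid concentration.

The compartments do hold different volumes, and the membrane and plastic may adsorb different amounts of probe. Albumin buffers the free concentration against such losses, however, and with a short pulse at ordinary cell densities, I would not expect enough depletion to justify a pilot. Pore size is also on your side, since neutrophils can migrate through 3 µm pores but will be retained by 0.4 µm ones. Being loosely adherent, they are the easier population to recover from an insert.

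The cells themselves differ in size, autofluorescence and surface binding. Your no-probe wells and 4 °C controls give each type its own baseline, and the viability dye excludes damaged cells. A larger tumour cell may still take up more simply because it is larger, but that is a real difference in uptake per cell, which is what your medians describe.

Harvesting is where the two could be treated unequally. Neutrophils should come off with cold pipetting, whereas tumour cells are usually given several minutes in warm trypsin. That would risk letting only one population continue to process or lose probe after the pulse had supposedly ended.

Use your 0.4 µm inserts for the neutrophils, with the tumour cells attached below, and dose both sides as planned. At 15 minutes, lift the inserts into a separate plate on ice, collect and wash the neutrophils by cold centrifugation, and wash the tumour cells in place. Detach those with cold EDTA and gentle pipetting, so that both populations stay cold until acquisition.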